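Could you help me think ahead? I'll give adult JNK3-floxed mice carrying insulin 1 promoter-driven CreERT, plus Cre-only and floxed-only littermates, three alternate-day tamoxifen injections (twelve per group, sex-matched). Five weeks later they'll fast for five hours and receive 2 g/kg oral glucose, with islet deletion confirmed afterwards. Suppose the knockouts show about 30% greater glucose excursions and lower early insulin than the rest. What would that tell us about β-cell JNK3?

Let's follow a β cell through the experiment. It grows up carrying CreERT, mostly held outside the nucleus, and we should ask whether it is already abnormal before induction. The transgene could have effects of its own, particularly as some insulin promoter constructs carry a growth hormone minigene. But our Cre-only mice share that burden, and they behave like the floxed-only mice. Leaky deletion is different, because it would affect only the future knockouts. To produce a 30% larger excursion, though, it would probably have to involve a substantial share of β cells, whereas CreERT leak is usually limited. Even then, the cause would be JNK3 loss, and only its timing would be in doubt.

Next our cell sees tamoxifen over five days, deletes the gene and loses its existing JNK3 protein. Tamoxifen can disturb metabolism, but all three groups receive it, and five weeks allows its acute effects to fade. Adult β cells turn over slowly, so the deleted cells are still there on test day, as the islet check should confirm.

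After a mild five-hour fast, the cell meets rising glucose together with GLP-1 and GIP from the gut. Could insulin resistance or faster absorption explain the higher glucose? Either would tend to raise early insulin. We see less insulin despite a stronger glucose stimulus, which points to secretion.

We can therefore reasonably conclude that JNK3 in adult β cells is needed for a normal early insulin response and normal oral glucose tolerance. We can't yet say whether it supports glucose sensing, incretin amplification or the amount of insulin available. An intraperitoneal glucose comparison, islet secretion with and without incretins, and measurements of insulin content and β-cell mass would separate those possibilities.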